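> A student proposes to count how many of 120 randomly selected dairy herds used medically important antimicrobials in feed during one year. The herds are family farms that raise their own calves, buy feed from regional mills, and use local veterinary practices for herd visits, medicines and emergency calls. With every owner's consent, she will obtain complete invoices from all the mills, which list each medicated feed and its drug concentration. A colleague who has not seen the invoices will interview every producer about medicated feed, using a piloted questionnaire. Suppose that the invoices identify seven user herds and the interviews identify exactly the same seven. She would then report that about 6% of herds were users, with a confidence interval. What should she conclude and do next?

Exact agreement is encouraging, so let me think about what could make both sources wrong. Random selection and universal consent leave little room for volunteer bias. The interviewer has not seen the invoices, so cannot have steered the answers towards them. Producers might confuse ionophores with medically important drugs, but the invoices name the ingredients, so she can classify those correctly. The seven are very probably real users.

The other 113 are less certain. Complete mill invoices cover only what the mills sold. Interviews ought to catch the rest, unless there is a product that comes from elsewhere and that farmers also do not think of as medicated feed.

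These farms raise their own calves, which suggests just such a product. Going by limited experimental evidence, milk replacer can contain oxytetracycline and neomycin, both medically important, and it counts as feed. It often comes from a farm store or specialist dealer. A producer asked about medicated feed may think of the mill ration and honestly say no, while regarding the replacer simply as calf milk. Antimicrobial powder supplied by the vet and stirred into milk could escape in the same way, if her definition includes it. Piloting would not necessarily reveal this, because the question would seem perfectly clear to everyone.

Does the perfect match argue against that? It is what we would see if there were no outside use, but also what we would see if both methods captured only mill feed. I cannot tell which holds, and local rules affect what is available. Still, calves are among the likeliest recipients on a dairy, and just seven missed herds would double her estimate. A confidence interval would not account for that error.

For now, she should conclude that about 6% had documented use through mill feed, and treat that as a minimum for the sample. Before reporting overall use, she should establish what went into the calves' milk that year in all 120 herds, checking product names and labels against supplier receipts and the veterinary practices' dispensing and feed authorization records.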